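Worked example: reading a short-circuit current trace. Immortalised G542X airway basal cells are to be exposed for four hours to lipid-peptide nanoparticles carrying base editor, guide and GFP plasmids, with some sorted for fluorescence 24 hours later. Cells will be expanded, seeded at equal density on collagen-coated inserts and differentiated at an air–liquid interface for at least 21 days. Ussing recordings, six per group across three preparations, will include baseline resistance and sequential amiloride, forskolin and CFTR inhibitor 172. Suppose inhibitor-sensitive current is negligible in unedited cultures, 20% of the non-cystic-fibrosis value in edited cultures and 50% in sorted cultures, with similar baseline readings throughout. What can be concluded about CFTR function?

I start from what short-circuit recording was built on, which is tight native epithelium such as frog skin. It relies on a continuous, polarised sheet with enough resistance for transport across the cells to be measured. Does an immortalised, transfected and sorted culture provide that? Immortalisation can impair differentiation, but airway basal lines can form tight, transporting layers after three weeks at an air–liquid interface. Here the resistance and amiloride response test this directly. A barrier defect would have to differ greatly between groups to produce negligible, 20% and 50% responses, and the similar baselines argue against it.

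The drug sequence also assumes that the current stimulated by forskolin and then blocked by inhibitor 172 belongs to CFTR. The inhibitor is not perfectly specific, but the unedited cells share the same background and show almost no sensitive current. Transfection or sorting would have to create a substantial new conductance with CFTR's pharmacology, lasting for weeks after the plasmids have been diluted out. That is far less likely than successful editing.

I also wonder whether sorting selects cells that differentiate into more CFTR-rich types. That could alter the size of the response somewhat, but uncorrected G542X cells would still make essentially no working channel. GFP marks the cells that received plasmid, so enrichment for edited cells is the natural explanation for the increase.

I would conclude that editing restores cAMP-activated, CFTR-mediated anion transport to about a fifth of the non-CF reference, and that sorting raises this to about half, a 2.5-fold improvement. This is substantial partial rescue at the level of the epithelium. The percentages do not give the fraction of corrected alleles or the activity of each channel, since current need not scale linearly with editing, and their exact values depend on the non-CF line used for comparison.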